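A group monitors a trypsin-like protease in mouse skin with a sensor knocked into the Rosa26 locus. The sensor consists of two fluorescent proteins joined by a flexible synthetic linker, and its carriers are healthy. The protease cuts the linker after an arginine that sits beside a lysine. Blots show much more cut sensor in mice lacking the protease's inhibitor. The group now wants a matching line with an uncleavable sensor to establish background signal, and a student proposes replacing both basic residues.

**1. When is replacing both residues a poor choice?**

It is risky when the site belongs to a protein whose function the animal needs. Changing the P1 arginine, just before the cut, may already stop most cleavage. Changing its neighbor too can add little protection and produce an animal resembling the substrate knockout, even with normal expression, localization and dimerization. The evidence for this is narrow, but it supports starting with a single glutamine substitution and comparing the animals with both substrate and protease knockouts.

**2. Does that concern apply to the student's proposal?**

It does not. This site lies in an artificial linker within an added reporter. The mouse depends on neither the sensor nor its cleavage, and every natural substrate keeps its own site. There is no physiological function for the substitutions to destroy. A remaining lysine could, however, allow some cutting and spoil the background estimate. The student should replace both residues, and has no need for a survival comparison against knockout lines.

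**3. How should the control be made and checked?**

First, replace both residues with small, uncharged ones, keeping the linker length, promoter and insertion site unchanged. Next, confirm in cells that both fluorescent proteins are bright and that the protease cuts the original sensor while sparing the control.

Then make the line, verify the insertion by sequencing, and breed it onto the normal and inhibitor-deficient backgrounds. Run skin extracts from both sensor lines on one blot and divide the cleaved signal by the intact signal in each lane. The control's ratio should stay near zero even without the inhibitor, where residual cutting would be easiest to see.

Finally, image age-matched animals with identical settings, and use the control line on each genetic background as the baseline for the cleavable sensor.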